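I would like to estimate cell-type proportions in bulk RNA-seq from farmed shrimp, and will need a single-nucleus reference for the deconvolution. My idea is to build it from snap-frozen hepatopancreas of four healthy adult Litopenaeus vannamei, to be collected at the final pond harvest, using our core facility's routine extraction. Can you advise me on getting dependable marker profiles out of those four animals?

Your markers depend on usable nuclei, so ask the core to omit detergent. Bench experience with Tween-20 in this tissue is of badly degraded nuclei, possibly for other reasons, while detergent-free ones look intact. Thaw directly in cold buffer, mince and pipette for about two minutes, and strain at 40 and 20 µm. Since your four are irreplaceable, first compare split tissue from two spare shrimp, allowing 0.03% Tween-20 only if it equals or improves intact yield per milligram. Looks don't guarantee libraries, so keep backup pieces and build the reference after an RNA check and pilot sequencing succeed.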